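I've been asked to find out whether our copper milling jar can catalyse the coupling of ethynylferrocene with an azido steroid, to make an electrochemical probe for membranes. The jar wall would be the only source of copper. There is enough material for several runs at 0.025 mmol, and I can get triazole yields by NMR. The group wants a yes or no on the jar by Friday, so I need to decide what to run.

The natural first move is to mill the two compounds for about three hours and take that yield as the answer. A high number would settle it, but I couldn't trust a low one. Over copper mesh, a bulky tetraphenylethene pair makes only about a tenth of its possible product that way. Sodium ascorbate lifts that roughly threefold, and staying on to eight hours with it more than doubles the result. I don't know that a jar wall and a steroid will follow suit, so I need controls of my own.

I'll start by checking the azide's thermal and impact stability and making sure no sodium azide remains to meet the copper. Then I'll do four runs: three hours and eight hours, each with and without 5.0 mg of sodium ascorbate (1.0 equivalent). I'll clean the jar the same way between runs and use one internal standard for all the spectra.

If both long runs are poor, Friday's answer is no and we try another copper source. Otherwise I'll recommend the jar, with whichever of the two changes clearly paid off.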